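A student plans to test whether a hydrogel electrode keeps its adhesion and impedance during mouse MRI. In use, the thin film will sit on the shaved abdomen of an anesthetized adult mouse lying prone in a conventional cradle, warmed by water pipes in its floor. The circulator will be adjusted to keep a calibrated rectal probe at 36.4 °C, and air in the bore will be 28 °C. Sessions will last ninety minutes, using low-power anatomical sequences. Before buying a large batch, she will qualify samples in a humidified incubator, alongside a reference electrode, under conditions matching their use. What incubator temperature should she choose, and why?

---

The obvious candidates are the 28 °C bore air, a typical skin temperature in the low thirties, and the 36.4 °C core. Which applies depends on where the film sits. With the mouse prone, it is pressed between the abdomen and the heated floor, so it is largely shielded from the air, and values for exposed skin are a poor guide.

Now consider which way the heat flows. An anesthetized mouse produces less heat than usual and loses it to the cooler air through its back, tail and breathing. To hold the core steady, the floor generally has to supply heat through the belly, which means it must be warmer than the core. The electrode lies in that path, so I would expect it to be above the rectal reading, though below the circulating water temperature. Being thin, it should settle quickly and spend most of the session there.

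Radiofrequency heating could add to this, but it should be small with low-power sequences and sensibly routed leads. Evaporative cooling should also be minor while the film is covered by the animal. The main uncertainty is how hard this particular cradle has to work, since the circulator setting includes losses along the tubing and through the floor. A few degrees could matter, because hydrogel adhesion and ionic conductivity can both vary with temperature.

But is the excess limited to a few degrees? It equals the heat deficit divided by the contact area and the conductance per unit area. A mouse in 28 °C air loses heat over most of its surface and regains it through one small patch, most intensely above the pipes. The film could therefore run much hotter than core while the rectal probe reads a perfect 36.4 °C.

For the actual size I rely on the limited experimental evidence on these cradles. The contact surface can reach about 44 °C at mid-trunk and 47 °C over the pipe loop, though designs differ. A gel qualified at 37 to 39 °C might soften, detach or drift in impedance there, and a reference electrode in the same incubator would give no warning.

I would choose 47 °C, humidified, for the full ninety minutes. Before buying the batch, she should confirm that setting in one normally warmed session. She should place a fiber-optic probe, calibrated inside the magnet, at the film's position and over the pipes, wait for rectal temperature to stabilize, and qualify at the highest sustained reading. If that exceeds about 39 °C, the mouse's skin is also at risk, and warming the surrounding air toward 36 °C would let the floor run cooler.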